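In a clear tank in the middle of a room, certain mutant zebrafish crowd along the bottom. Behind black panels they can swim like normal fish, possibly because they are sheltered from what alarms them. Removing a source of pressure can remove the very response that an experiment is meant to detect.

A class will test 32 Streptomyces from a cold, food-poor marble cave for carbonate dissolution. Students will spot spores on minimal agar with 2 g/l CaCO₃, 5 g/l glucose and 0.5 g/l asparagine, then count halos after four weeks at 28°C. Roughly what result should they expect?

The only condition tested lifts a constraint of the natural habitat, so activities tied to that constraint may never appear.

- The exposed tank corresponds to life with little carbon.
- The black panels correspond to added glucose.
- The normal-looking mutant corresponds to a dissolver with no halo.

The class will probably see good growth but only a minority clearing, and may wrongly decide that dissolution is uncommon.

The fish cannot explain the chemistry or predict the size of the loss. Glucose promotes clearing on dilute nutrient agar, yet on minimal agar it can hide more than half the dissolvers among cave Streptomyces. Why is unknown, and the proportion may differ between caves. Students should make the same agar without sugar as their primary plate, keep the glucose version as its partner, and call no isolate negative until both have been read.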